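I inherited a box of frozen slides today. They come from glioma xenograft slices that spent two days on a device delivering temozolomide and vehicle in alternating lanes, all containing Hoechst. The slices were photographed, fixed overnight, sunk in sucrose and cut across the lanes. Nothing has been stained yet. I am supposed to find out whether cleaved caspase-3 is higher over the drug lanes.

Hoechst can stay where it was delivered through all that processing and still spread to every nucleus when the section is wetted. If I start with my usual PBS rinse, I may lose the lanes before I ever see them.

So the microscope comes first. I will warm the slides in a closed jar of desiccant, air-dry them in the dark, and scan whole sections without liquid or coverslip. I need to see the outline, the labeled delivery surface, and bands matching the device and photographs.

Only then will I stain. Edges and holes will guide the alignment back to each dry scan, since aligning on caspase would assume my answer. With lane centers copied from the dry scan, I can compare drug and vehicle by positive area over tissue area, in strips of equal width and depth. My alignment error must be well below that width.

The spreading has been seen but never timed or explained with certainty, as far as I know. I will scan one spare, wet it and look again.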